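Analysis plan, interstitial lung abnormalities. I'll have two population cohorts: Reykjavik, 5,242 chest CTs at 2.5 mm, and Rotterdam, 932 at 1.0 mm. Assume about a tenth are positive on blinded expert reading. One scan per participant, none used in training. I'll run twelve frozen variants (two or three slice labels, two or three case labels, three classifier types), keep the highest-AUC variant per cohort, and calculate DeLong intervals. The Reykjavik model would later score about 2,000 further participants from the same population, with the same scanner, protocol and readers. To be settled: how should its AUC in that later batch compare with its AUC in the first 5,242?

The later batch shares the population, scanner, protocol and readers, and the model is frozen, so its true AUC should be unchanged. The one systematic difference is that the first estimate was also used to pick the winner from twelve, and so includes some favourable noise. The size of that optimism depends on how noisy the AUCs are and how independently they vary.

Reykjavik supplies about 520 positives and 4,700 negatives. For an AUC around 0.85–0.95, the standard error is roughly 0.007–0.01. The worst case is twelve equally good variants with independent errors, where the winner lands on average about 1.6 standard errors high, or roughly 0.01–0.017. These variants, however, are closely related and are scored on the same scans against the same labels, so much of their error is shared and cannot influence the ranking. A correlation of 0.8 would cut the optimism to roughly 0.005–0.007. Any real differences in quality shrink it further, because the winner is then chosen more on merit. That is too little to alter the judgement of the model.

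Rotterdam, with about 93 positives, has a standard error and potential optimism about 2.4 times larger, but its winner is chosen separately and has no bearing on this prediction.

The later 2,000 will contain about 200 positives, giving a standard error of roughly 0.011–0.017. Combining both samples, the difference between the two AUCs has a standard error of roughly 0.013–0.02. Ordinary sampling variation therefore comfortably exceeds the selection effect, and the later figure could well come out slightly higher. Its DeLong interval will be about 1.6 times as wide.

Expect essentially the same AUC in the later batch as in the first 5,242, usually within about 0.02–0.03 either way, with an average shortfall of only a few thousandths.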